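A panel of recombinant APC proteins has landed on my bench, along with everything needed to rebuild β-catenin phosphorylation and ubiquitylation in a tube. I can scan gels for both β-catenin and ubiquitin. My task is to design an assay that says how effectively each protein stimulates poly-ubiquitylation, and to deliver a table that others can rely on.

My main concern is headroom. Concentrated AXIN1-kinase complex modifies plenty of substrate by itself, leaving APC little to add. I should deliberately slow GSK3 across the whole comparison, because that costs the reaction lacking APC more than the one containing it.

First, I will assemble 1 µM phosphatase-treated fluorescent β-catenin, 150 nM AXIN1-GSK3β-CK1α, 200 nM APC, 100 nM neddylated SCF-βTrCP, E1, UBCH5 and ubiquitin. CHIR-99021 goes in before the 5 mM ATP that starts things.

Second, I will pilot wild type and no APC from 0 to 20 µM inhibitor, keeping DMSO equal and sampling at 15, 30 and 60 minutes.

Third, I will calculate f as poly-ubiquitylated over total β-catenin signal per lane. The ubiquitin channel is unsuitable because it includes free chains and modified APC. My cutoff belongs just above the mono- and di-ubiquitylated species, since APC puts shorter chains on more molecules.

Fourth, I will take the condition maximizing f(wild type)/f(no APC), provided the denominator is measurable and substrate remains. I anticipate about sixfold near 5 µM and 30 minutes, though that optimum rests on little evidence. If my uninhibited window is already wide, I can leave the drug out. Changing kinase or ATP levels means titrating again, as the inhibitor competes with ATP. Less kinase or much earlier sampling might substitute, but both are unproven, and I would not count on the CK1 inhibitor D4476.

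Fifth, the entire panel and both references get that single condition in three independent experiments. My table will list [f(variant) − f(no APC)]/[f(wild type) − f(no APC)], probably in tiers.

Finally, my negative control will be kinase-dead GSK3β, since a few micromolar CHIR-99021 will not stop the reaction. I will check that phosphodegron blots track ubiquitylation and that the order holds at 60 minutes. The table also needs a caution: defects requiring other cellular factors, such as loss of the β-catenin-inhibitory domain, can escape this assay.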